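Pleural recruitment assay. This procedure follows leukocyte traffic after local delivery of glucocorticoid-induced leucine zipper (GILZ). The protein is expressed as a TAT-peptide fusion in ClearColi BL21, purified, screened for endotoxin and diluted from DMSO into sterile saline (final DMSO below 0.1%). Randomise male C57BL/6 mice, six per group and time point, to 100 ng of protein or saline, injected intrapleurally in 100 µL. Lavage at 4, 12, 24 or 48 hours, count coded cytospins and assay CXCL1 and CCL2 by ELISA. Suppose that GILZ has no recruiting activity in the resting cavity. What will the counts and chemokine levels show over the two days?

Let's start with what enters the cavity besides GILZ. We have a cationic TAT tag, and such peptides can disturb membranes or activate mast cells, which could draw in leukocytes that we would wrongly credit to GILZ. But 100 ng of a fusion of roughly 20 kDa is about 5 pmol, or 50 nM in the syringe, before any dilution or uptake. Irritation by TAT generally takes micromolar concentrations, so we are probably short by tens to hundreds of times.

We might also wonder about bacterial contaminants. ClearColi makes lipid IVA in place of normal LPS, and this retains weak activity at mouse TLR4. However, purification, endotoxin screening and the tiny dose leave little room for a response. The needle and fluid can cause slight irritation, but both groups receive those.

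So we expect the protein group to track saline at 4, 12, 24 and 48 hours. Total counts should stay near the resting level, with mostly macrophages and other mononuclear cells and very few neutrophils. CXCL1 and CCL2 should remain low or near the detection limit. Any small early rise from the injection should appear in both groups and fade, with no later wave of monocytes.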